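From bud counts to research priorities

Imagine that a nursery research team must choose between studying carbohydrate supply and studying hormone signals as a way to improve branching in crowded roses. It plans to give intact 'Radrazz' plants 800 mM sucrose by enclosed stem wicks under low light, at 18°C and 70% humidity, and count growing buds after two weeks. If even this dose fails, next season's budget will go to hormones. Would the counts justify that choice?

The argument that even a large dose failed requires proof that the dose entered the plant. Under these conditions, evaporation turns sugar feeds of at least 300 mM to crystals along enclosed wicks. How far this lowers intake, if at all, is an open question that bud counts cannot answer.

The team should instead feed the rachis, the stalk bearing the leaflets, at the scored node. All leaflets but the basal pair are removed, and the cut end goes immediately into 1.5 mL of solution. It is kept submerged and trimmed by 0.5 cm after the first week. Similarly fed 300 mM mannitol provides a partial osmotic control.

With about 3% of the sucrose supplied as ¹³C-sucrose, stems and buds are then compared with those of rachis-fed water controls at four and eight days.

In low light, sucrose reaches rose stems without releasing buds. That makes added sugar insufficient there, without proving it irrelevant. If the label is missing, the team should repair the feeding. If it arrives and buds stay dormant, the team should fund the hormone work.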